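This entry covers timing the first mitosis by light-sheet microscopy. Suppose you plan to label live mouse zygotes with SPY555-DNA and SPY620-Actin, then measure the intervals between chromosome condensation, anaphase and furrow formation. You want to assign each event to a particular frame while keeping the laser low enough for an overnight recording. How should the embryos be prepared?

A hurried run could place condensation too late, because faint chromatin is hard to score until it is compact. Staining with the zona pellucida on may leave you short of signal: by report, this mix labels mouse zygotes much more strongly after removal with acid Tyrode's.

Expose about ten zygotes briefly to the acid and rinse straight away in KSOM, keeping ten siblings intact. Stain each group for 1.5 hours at 37°C and 5% CO2 in 500 µl of oil-free KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. Wash into KSOM with both at 1:1,500 and image under mineral oil.

Compare background-subtracted channels at one stage, using shared settings that leave the brighter group unsaturated. Since removal might itself shift timing, also follow mitosis and cleavage in unstained embryos of both kinds.

Switch to stripped zygotes if they are distinctly brighter and divide equally well, and choose the overnight exposures on them, as intact settings could saturate. Failing that, record intact embryos.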